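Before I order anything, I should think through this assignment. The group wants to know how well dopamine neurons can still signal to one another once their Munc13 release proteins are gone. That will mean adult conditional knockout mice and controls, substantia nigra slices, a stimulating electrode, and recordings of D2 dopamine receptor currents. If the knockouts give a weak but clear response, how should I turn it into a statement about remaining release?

Ordinarily I would divide the knockout mean by the control mean, but that treats both currents as having the same makeup. In this preparation they differ. UK14,304, an α2 adrenergic agonist, reversibly takes away roughly half the knockout current and only about a sixth of the control current. The suspected source is norepinephrine axons near the electrode.

So I need about 16 extra minutes on several cells of each genotype. I'll average three stable baseline peaks, three after eight minutes in 1 µM UK14,304, and three after eight minutes in the α2 antagonist idazoxan, also at 1 µM. No drop means I keep my ordinary ratio. A drop without recovery calls for a vehicle control. A reversible drop means I report both baseline and drug-resistant amplitudes, then try the knockout-to-control ratio in UK14,304 alongside the ordinary one.

My supervisor will ask, "Are you certain that gets you the true release?" No, because resisting the drug doesn't prove that a current comes from dopamine neurons. It does show how much of my number is α2-sensitive, so I'm ordering both drugs.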